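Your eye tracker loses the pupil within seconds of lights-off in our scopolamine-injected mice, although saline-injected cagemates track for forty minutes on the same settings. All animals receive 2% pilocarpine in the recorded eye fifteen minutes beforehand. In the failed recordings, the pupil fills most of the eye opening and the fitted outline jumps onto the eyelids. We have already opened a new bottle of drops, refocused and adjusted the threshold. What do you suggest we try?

The scopolamine is almost certainly blocking your pilocarpine, so I'd add drops that weaken the iris dilator. The two drugs compete for the same muscarinic receptors on the iris sphincter, so the pupil dilates until the lids hide its edge and the fit jumps to them. Fresh drops and thresholds can't fix that. To confirm it, compare pupil diameter in a treated and a saline mouse just before lights-off and in the first seconds afterwards. The treated pupil will probably be larger even in the light.

First I'd run a small pilot with brimonidine 0.2%/timolol 0.5% (Combigan) alongside your pilocarpine. Brimonidine reduces noradrenaline release to the dilator, bypassing the block. Dose and timing aren't settled, so start with 1 to 2 μL at injection, then a similar volume of pilocarpine five minutes later, and record 15 minutes after that. Blot the excess and watch for salivation or diarrhoea. Brimonidine can sedate and timolol can slow the heart, so monitor alertness and temperature, and compare gain with pilocarpine alone in saline mice. The drops may not suffice above 0.3 mg/kg scopolamine, so include a lower dose if yours is higher and the study allows. Test each for the full recording time in darkness.

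Stronger pilocarpine, carbachol and physostigmine all still depend on the blocked receptors, and absorbed physostigmine can reach the brain and reverse the effect you're studying. Dim background light is unlikely to constrict a blocked iris and would spoil a dark recording.

If the left and right pupil edges are still visible, you may be able to recover horizontal position by masking the lids and fitting only those edges, offline if necessary. Try this on any saved video before using more animals, and centre the camera on the pupil to keep both edges in view.

If the dose is fixed and the edges stay hidden, stop relying on the pupil. Track a small marker placed on the topically anaesthetised cornea, or use an implanted magnet and sensor or a search coil, with the appropriate approval.

Whichever works, apply it to the saline group and baseline sessions too, and calibrate at the pupil size you record at, since size differences alone can produce an apparent change in gain.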